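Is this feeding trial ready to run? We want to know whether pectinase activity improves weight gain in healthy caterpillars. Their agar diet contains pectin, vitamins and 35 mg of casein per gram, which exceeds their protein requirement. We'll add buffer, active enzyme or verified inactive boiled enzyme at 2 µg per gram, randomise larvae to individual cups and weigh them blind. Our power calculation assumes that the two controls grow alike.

The assumption to examine is that added material does nothing once its activity is gone. That can fail when the material supplies something scarce. Beetle larvae unable to open leaf cells survive better with a mere trace of boiled enzyme, probably because they can reach so little other protein.

Your caterpillars digest normally and already have more free protein than they need. The supplement adds less than one part in ten thousand to that accessible supply, so there is no shortage for it to relieve.

It is reasonable to expect boiled enzyme to behave like buffer. Keep your three groups and your sample sizes, and run the trial as written.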